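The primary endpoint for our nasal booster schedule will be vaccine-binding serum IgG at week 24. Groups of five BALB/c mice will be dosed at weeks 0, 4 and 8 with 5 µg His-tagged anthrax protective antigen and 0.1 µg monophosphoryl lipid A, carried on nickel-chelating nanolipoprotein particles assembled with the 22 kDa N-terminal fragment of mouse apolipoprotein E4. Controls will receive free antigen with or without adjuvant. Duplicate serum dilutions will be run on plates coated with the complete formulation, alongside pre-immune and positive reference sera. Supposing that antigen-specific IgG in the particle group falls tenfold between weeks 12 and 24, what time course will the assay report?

A plate coated with the complete formulation detects IgG against any of its components. The main concern is therefore that antibodies to the carrier could persist and conceal a decline in antibodies to protective antigen. If carrier antibodies contributed as much as antigen-specific ones at week 12 and then held steady, a true tenfold fall would appear as less than twofold. Even a steady contribution equal to a tenth of the initial specific titre would reduce it to 5.5-fold.

The scaffold, however, is a fragment of mouse apolipoprotein E, a circulating self protein to which these mice should be tolerant. Linking it to a foreign antigen and an adjuvant could weaken that tolerance, but any response after three small nasal doses is likely to be far below the response to a strongly immunogenic bacterial protein. Since E4 is properly the name of a human isoform, the construct's sequence deserves a quick check, but a mouse scaffold as described should contribute little.

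The lipids, nickel chelate, monophosphoryl lipid A and His tag are other possible targets. These are generally weak inducers of IgG, and together they would need to sustain roughly a tenth of the week 12 specific titre to halve the apparent decline. That is unlikely here. Wells coated with antigen-free particles would confirm it cheaply.

The assay should therefore report a rise over the dosing period, followed by an approximately tenfold fall in the particle group between weeks 12 and 24, equivalent to a little over three twofold dilution steps. This should be read from titres normalised to the reference serum, since absorbance at a single dilution may saturate. The week 24 endpoint can reasonably be taken to reflect waning IgG against protective antigen.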